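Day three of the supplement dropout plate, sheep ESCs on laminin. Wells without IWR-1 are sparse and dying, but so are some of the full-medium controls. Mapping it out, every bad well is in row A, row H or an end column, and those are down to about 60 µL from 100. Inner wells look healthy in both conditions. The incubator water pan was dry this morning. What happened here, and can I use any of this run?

The dry pan let your outer wells evaporate. Going from 100 to 60 µL concentrates the salts about 1.7-fold, enough to kill cells in either medium.

Exclude the whole perimeter, including wells that look fine. Inner wells are usable as preliminary data if their volumes held and both conditions still have replicates. Feed them and carry on, but don't call IWR-1 dispensable yet, as loss of pluripotency can take four or five passages to show. Stain for OCT4 and SOX2 then.

Refill the pan with warm sterile water and check the incubator's other cultures. For the repeat, scatter conditions across the inner 60 wells, use 150 µL with daily changes, and fill the perimeter with 200 µL of PBS.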